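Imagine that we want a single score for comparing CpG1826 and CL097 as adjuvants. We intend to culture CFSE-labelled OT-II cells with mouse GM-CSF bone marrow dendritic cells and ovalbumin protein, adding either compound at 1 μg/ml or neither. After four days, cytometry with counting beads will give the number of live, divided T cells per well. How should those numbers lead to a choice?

Dividing the agonist count by the antigen-only count would score both compounds near zero, wrongly condemning CpG, which boosts expansion in mice.

As bookkeeping, write the count as N = B × H × S. Here B is the antigen-only response, H is any help from the agonist, and S is the fraction remaining after suppression. Then N/B = H × S, and a tiny S conceals H.

To raise S, run 40 μM L-NMMA, 10 μM indomethacin and both alongside solvent. The inhibitors also raise B, so calculate and report N/B within each arm. The pair restores much more division than either drug.

Why? The cultures make nitric oxide and prostaglandin E2, whose synthesis these drugs respectively inhibit. Probably each suppresses when the other is removed, but L-NMMA could just be underdosed. That uncertainty affects only whether one inhibitor might suffice. Keep both unless fuller nitric oxide blockade alone restores most division while prostaglandin E2 stays high.

Neither explanation guarantees that S reaches one, or that H predicts performance in animals. We therefore choose by day-eleven splenic OT-II counts in recipients immunised without inhibitors.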